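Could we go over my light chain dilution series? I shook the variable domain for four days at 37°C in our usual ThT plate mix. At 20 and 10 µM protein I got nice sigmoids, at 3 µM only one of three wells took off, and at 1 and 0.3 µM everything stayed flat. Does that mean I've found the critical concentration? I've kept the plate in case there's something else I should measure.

Probably not. One well in three taking off at 3 µM suggests slow, random nucleation, and the lower concentrations may simply need more than four days. They could also contain too little fibril for ThT to detect, or have lost protein to the plastic. The critical concentration is the monomer left at equilibrium with fibrils, and it could be well below 3 µM.

Your plate can give you an estimate. Save some fibrils for seeds, then spin the 10 and 20 µM reactions, ideally at 100,000 g for 30 to 60 minutes. Measure the supernatant protein by HPLC or a sensitive gel against standards, since ThT interferes with absorbance at 280 nm. Similar values from both starting concentrations would support a true solubility limit. Run total and supernatant samples from the flat wells too, as a low total points to adsorption, while loss on spinning points to aggregates.

Next, repeat 0.1 to 3 µM in a low-binding plate with five or six replicates, adding a fixed dose of sonicated seeds, around 50 nM in monomer equivalents. Include seed-only wells and a fibril dilution series to establish your detection limit. Growth at 1 µM would put the critical concentration below that, and extrapolating initial growth rate to zero gives you a second estimate.

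The 10 to 20 µM ThT in typical plate mixes can also inhibit aggregation of some dilute proteins, though yours may be unaffected. To check, include unseeded 3 µM reactions with no ThT, 1 µM and your usual amount, equalising the dye just before the final read. If more wells aggregate with less dye, use the lowest concentration that permits detection.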